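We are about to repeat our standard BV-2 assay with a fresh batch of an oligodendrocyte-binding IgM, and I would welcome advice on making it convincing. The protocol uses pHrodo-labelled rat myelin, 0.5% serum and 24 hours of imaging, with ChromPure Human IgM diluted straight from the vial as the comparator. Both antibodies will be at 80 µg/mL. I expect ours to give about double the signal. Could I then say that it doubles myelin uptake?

What catches my eye is that ChromPure Human IgM is your only comparator. With these cells and this cargo, it pushes the 24-hour signal below vehicle. Were it to read 0.7 of vehicle, your doubling would really be a 1.4-fold rise.

Above all, give every plate a set of wells with cells, myelin and matching buffer but no antibody. Run three or more independent experiments. In each, use background-corrected curve areas to compute your antibody over vehicle, your antibody over control, and control over vehicle, and obtain confidence intervals through the log ratios. The first interval must exceed 1 to support stimulation, and the second must also do so for specificity.

The control may act through inhibitory receptors, though a preservative or contaminant could also be responsible. You can try exchanging it into preservative-free buffer, followed by trying another nonbinding IgM, but neither is a guaranteed cure. Whichever control you end up using, show all three ratios and quote the one against vehicle as the size of the increase.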